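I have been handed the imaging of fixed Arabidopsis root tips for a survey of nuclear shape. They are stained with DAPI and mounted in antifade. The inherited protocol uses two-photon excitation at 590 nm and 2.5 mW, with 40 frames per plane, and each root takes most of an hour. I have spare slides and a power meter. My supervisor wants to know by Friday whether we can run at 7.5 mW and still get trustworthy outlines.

Signal and bleaching each follow their own power exponent, and the bleaching exponent does not carry over reliably between dyes. If I assumed a cube, I would predict 27 times faster fading and probably refuse. For fixed, mounted DAPI near 590 nm, a better starting value for b is above 1 but no higher than 2, with a signal exponent s around 1.7.

My power ratio is 3. Fading should speed up by 3^b, or 3–9 times, while I need up to 6.5 times fewer frames. Dose at equal counts changes by 3^(b−s), or about 0.5–1.4 times. I will budget for the top of that range, and for 1.8 if saturation holds the signal gain to fivefold. The evidence is thin and these doses are calculated, so my roots need their own check.

First, I will use stained roots in our real mountant, since DNA binding and antifade both affect the dye.

Second, I will measure signal per frame, S, against power at the specimen and fit s on log axes below any flattening. Then I will drop back to low power. Recovered signal means saturation, while a lasting loss means bleaching.

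Third, I will record decays on fresh fields at 2.5, 5 and 7.5 mW, corrected for laser drift. I will fit the rate per frame, k, using initial slopes if the curves are not exponential. The slope of log k against log power is b.

Fourth, I will compare k/S, the bleaching cost per detected photon, and take the fastest acceptable power. This comparison decides the matter. With exponential decay, N frames lose 1 − exp(−kN).

Finally, I will compare finished images at matched counts for dimming, damage and altered nuclear outlines. If we change wavelength, I will repeat all of this.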